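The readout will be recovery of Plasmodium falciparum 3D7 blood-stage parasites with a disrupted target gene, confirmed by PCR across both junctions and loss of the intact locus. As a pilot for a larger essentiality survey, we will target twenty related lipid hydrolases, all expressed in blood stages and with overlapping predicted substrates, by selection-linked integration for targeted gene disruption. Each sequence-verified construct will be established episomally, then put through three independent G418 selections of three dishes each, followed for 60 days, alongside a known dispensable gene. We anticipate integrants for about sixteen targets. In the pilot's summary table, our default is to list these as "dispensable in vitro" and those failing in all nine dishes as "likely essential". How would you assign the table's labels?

Your two labels rest on different kinds of evidence. For the recovered lines, both junctions and loss of the intact locus exclude survival through episomes or a retained wild-type copy. A truncated protein could still work if it kept the catalytic domain, which you can read from your construct maps. Related hydrolases may also be compensating, but that still leaves the gene individually dispensable in culture.

For the failures, an essential gene would give nine empty dishes. So would a dispensable gene whose construct rarely integrates, or whose fusion gives too little G418 resistance. Sequence verification and episomal establishment exclude cloning errors and failed transfection, while repeated 60-day selections make bad luck or moderately slow growth less likely. However, all nine dishes share one homology region and one locus. Early truncation requires a short homology region, which can limit recombination, and resistance depends on the native promoter, so blood-stage expression does not guarantee enough of it. Your dispensable control shows only that selection works at its own locus.

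It then matters which cause of failure is more common in this set. Overlapping predicted substrates give you reason to expect few individually essential genes. Purely as an illustration, if two of twenty were essential and the method failed for 10–15% of the rest, you would see four or five failures, about half of them technical. That is just what you anticipate, and you could see much the same with no essential genes at all. The pilot cannot show that any one failure is likely to reflect essentiality.

I would label the recovered lines "individually dispensable in asexual culture", provided the truncation removes catalytic residues, and the others "disruption not recovered (0/9 dishes); essentiality unresolved". Upgrade one of those only if a conditional knockout shows that the parasites need it.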